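When gene-edited cells dwindle in a dish, it is easy to blame the edit. But harmless edits can fade too after delivery with polyethylenimine, probably because the edited cells got the heaviest dose of this toxic carrier and were outpaced.

Integrated viral reporters also fade from dividing T cells, probably because cells expressing them multiply less well than those keeping them silent. In each case, the population that is finally measured seems to overrepresent cells that had an easier time.

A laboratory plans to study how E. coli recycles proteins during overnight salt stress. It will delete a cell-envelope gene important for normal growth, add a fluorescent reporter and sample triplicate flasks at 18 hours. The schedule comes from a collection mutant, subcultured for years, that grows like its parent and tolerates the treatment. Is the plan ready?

The schedule relies on a disadvantaged lineage that has had ample time to change. Here the cells with an easier time would be those with compensating mutations. New knockouts would lack that help, and their death could be misread as failed recycling.

A mutant that looks too well predicts a sick remake. In yeast, fresh end3Δ cells die extensively during overnight rapamycin treatment, which a probably suppressed collection strain survives. For these bacteria that is only a suspicion, so first compare old and new mutants' survival early and late in salt. If the new ones die, deplete the protein just before stress, confirm its loss, and measure while the cells remain alive.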